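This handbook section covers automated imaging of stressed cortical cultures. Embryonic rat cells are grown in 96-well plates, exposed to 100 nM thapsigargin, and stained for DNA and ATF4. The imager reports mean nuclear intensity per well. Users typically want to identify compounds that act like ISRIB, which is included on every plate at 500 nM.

Score neuronal protein synthesis alongside ATF4 before rejecting any compound or plate.

1. Label companion wells after five hours with 50 µM homopropargylglycine in methionine-free medium for 30 minutes, then perform click detection. ISRIB can return some translation to neurons with little loss of ATF4, so ranking by ATF4 could discard the compounds you want. Include cycloheximide wells to establish background.

2. Co-stain MAP2 and report background-corrected nuclear ATF4 by cell type at 6 and 24 hours. ISRIB suppresses it in non-neuronal cells, making well averages depend on culture composition.

3. Reserve wells for vehicle, thapsigargin alone, and thapsigargin with 2 µM GSK2606414. This PERK inhibitor tests whether neuronal ATF4 can fall, which makes it a different control from ISRIB.

4. Treat HEK293 cells in parallel, because their ATF4 should drop when the ISRIB stock is sound.

5. Compute (stress − stress with compound)/(stress − vehicle) for each signal to put them on one scale. Partial translation reversal with little ATF4 reversal indicates selective activity.

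6. Confirm this behavior on a pilot plate, since it has limited support and not every laboratory sees it.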